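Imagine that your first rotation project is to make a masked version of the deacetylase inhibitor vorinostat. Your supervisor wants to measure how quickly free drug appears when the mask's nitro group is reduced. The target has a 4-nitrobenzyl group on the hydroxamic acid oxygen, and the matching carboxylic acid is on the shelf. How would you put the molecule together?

Some of you will hear "nitro mask" and remember a warning. It concerns the 1-methyl-2-nitroimidazol-5-ylmethyl group. People who work with that alkoxyamine find it unstable, so coupling may fail, and the recommended route is to make the protected hydroxamic acid and alkylate it with the chloride.

Now read our target again. It says nitrobenzyl. That alkoxyamine comes through its preparation with hydrazine intact, you can isolate it, and it couples well. The unstable reagent appears nowhere in this synthesis, so we take the ordinary route. Let's walk through it.

First, treat N-hydroxyphthalimide with 4-nitrobenzyl bromide and a mild base. The nitrogen is tied up in the imide, so the nitrobenzyl group goes onto oxygen. Collect that intermediate.

Second, release the alkoxyamine with hydrazine, filter off the phthalhydrazide, and isolate your reagent. Do both steps in the hood, because the bromide is an alkylator and hydrazine is toxic. If you buy the alkoxyamine hydrochloride, you can skip straight past them.

Third, dissolve your carboxylic acid in dry THF with triethylamine and a slight excess of PyBOP. Add the alkoxyamine, with another equivalent of base if it is the salt. Stir at room temperature until TLC shows that the acid has gone.

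Fourth, work up and purify the product, weigh it, and confirm its identity by NMR and mass spectrometry. You then have a substrate ready for the reduction experiment.

Notice what this order buys you. The bond between the mask and oxygen exists before the drug scaffold ever enters the flask, so there is no doubt about where the mask sits. You also spend just one step on that scaffold, and you have no sodium hydride in DMF to manage. For this target, couple the nitrobenzyl alkoxyamine to the acid.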